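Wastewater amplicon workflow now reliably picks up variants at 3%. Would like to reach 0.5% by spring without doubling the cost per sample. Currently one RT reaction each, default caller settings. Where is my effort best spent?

Spend it on getting more genomes into the reaction and on duplicate RTs. At 0.5%, template sampling and RT/PCR errors usually limit you more than depth.

1. Measure input first by digital PCR or RT-qPCR. With 1,000 amplifiable copies, a 0.5% variant averages five molecules. Aim for 2,000 to 4,000 per reaction in each primer pool. If you are short, concentrate more sample, try the solids fraction or elute smaller. Check a 1:5 dilution for inhibition.

2. Run two independent RTs through separate PCRs and indexes, and require calls in both. This removes most random errors. Extraction is shared, and validated half-volume library preps can offset much of the added cost.

3. Replace the caller defaults. Trim primers, require base quality of 30, and aim for 5,000 to 10,000x per replicate. Set the calling threshold around 0.2 to 0.3%, since a 0.5% cutoff misses about half of true 0.5% variants. If you use iVar, its default is 3%, so your present limit may partly be a setting.

4. Measure background by site. Sequence clonal or synthetic RNA at realistic input, and require calls to exceed its error rate. This catches systematic errors that duplicates share. Use a high-fidelity polymerase and unique dual indexes.

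5. Validate with mixtures at 0, 0.25, 0.5, 1 and 3% in negative wastewater extract. Confirm the limit with about 20 replicates, looking for 95% detection and counting false positives.

If you only track known lineages, try Freyja or linked mutations on the same read first, since combining evidence across sites costs nothing at the bench. UMIs are worth considering for a few critical amplicons, but need redevelopment and cannot rescue low input.

Start this month with copy counts and reanalysis of existing controls. If the budget is tight, duplicate only samples with enough template and report a higher detection limit for the rest.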